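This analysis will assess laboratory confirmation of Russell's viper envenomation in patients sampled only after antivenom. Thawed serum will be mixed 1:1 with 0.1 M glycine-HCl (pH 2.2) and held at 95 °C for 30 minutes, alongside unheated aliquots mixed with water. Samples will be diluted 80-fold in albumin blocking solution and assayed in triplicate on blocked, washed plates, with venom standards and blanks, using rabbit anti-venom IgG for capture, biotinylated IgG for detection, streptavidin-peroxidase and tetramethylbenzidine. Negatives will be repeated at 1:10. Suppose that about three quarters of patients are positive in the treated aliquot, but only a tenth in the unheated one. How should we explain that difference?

Your sandwich assay needs venom with exposed sites for both capture and detection. After antivenom, most of those sites are occupied, so untreated serum can read negative while containing plenty of venom. Acid dissociates the complexes, and heating largely inactivates the antivenom, limiting rebinding on dilution. Small, disulfide-rich venom proteins can remain recognisable to polyclonal antibodies through this treatment.

The main alternative is that denatured serum proteins stick to the plate or antibodies and generate a false signal. To explain your result, they would have to retain enough biotinylated antibody to turn roughly two thirds of all patients positive, despite dilution, albumin blocking and washing. That is unlikely at 1:80. All the sera also contain broadly similar amounts of bulk protein, so a general heating artefact should lift nearly all of them, whereas a quarter remain negative even after retesting at 1:10. That is reassuring, though not proof. Your blanks do not test this directly, so I would include treated unbitten serum, with and without antivenom, at both dilutions to set the cutoff. It matters most for weak positives at 1:10.

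Treatment could also destroy some venom epitopes, but that would reduce the number of positives. It may explain some remaining negatives, and it cannot explain the gain.

I would attribute the difference to release of venom that was bound and masked by antivenom. The unheated tenth have free or incompletely masked venom, while the treated aliquots reveal bound venom as well, allowing laboratory confirmation in about three quarters of patients. The additional positives do not imply active venom or inadequate antivenom dosing, and a negative result does not exclude envenomation, particularly after a small venom dose or late sampling.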